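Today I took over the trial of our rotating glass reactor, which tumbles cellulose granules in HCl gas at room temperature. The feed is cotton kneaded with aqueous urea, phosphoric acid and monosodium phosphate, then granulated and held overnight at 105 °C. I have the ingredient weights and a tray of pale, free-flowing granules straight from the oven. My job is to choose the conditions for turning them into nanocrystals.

I should keep curing these granules at 105 °C, with ventilation, until their mass nearly levels off, probably after two to three days in total. Dry, pale granules can still contain urea residues, and undercured feed blackens immediately and permanently in HCl, however well it tumbles. I will weigh the tray periodically, looking for a plateau slightly above the initial dry solids minus the urea. Since the tolerable residue is unknown, I will then let a few granules regain moisture and gas them first. If they blacken, the rest need longer.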